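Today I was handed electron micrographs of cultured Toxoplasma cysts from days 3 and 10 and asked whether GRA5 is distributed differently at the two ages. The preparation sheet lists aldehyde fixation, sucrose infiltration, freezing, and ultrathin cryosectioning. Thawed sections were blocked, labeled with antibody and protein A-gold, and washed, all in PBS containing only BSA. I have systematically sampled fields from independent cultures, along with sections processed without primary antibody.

My first thought is whether preparation could manufacture an age difference. That happens when whole cysts are stained with saponin in every buffer: mature cysts lose peripheral GRA5 more readily than young ones, and the protein seems to have moved inward. Here, though, the knife provided access, and the labeling buffer held only PBS and BSA. These samples never met detergent. I have no reason to request a saponin pulse or a permeabilization series, so I will do a standard gold count.

1. I will have the filenames coded so that I score without seeing the age.
2. I will define the compartments from ultrastructure as cyst boundary, matrix, and parasites. Gold can sit a few tens of nanometers from its target, so I will fix the width of the boundary band beforehand and avoid assigning borderline particles specifically to membrane or wall.
3. I will count particles in each compartment and estimate its area with a point grid.
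4. I will divide counts by area, then subtract the density in the matching compartment of the sections without primary antibody. Host nuclei on the labeled sections will give me another check on nonspecific binding.
5. For each cyst, I will record boundary density, matrix density, and their ratio. Raw shares of gold could mislead me because larger cysts have proportionally more interior.
6. I will summarize by culture and compare the ages with cultures as the replicates, showing the spread among cysts as well.

If boundary labeling consistently falls relative to the matrix, I will report an age-related difference in GRA5 labeling and say which density changed. If it holds steady, I will report that with its uncertainty. Fixed sections cannot tell me the route that individual molecules took, but they can answer the distribution question I was given.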